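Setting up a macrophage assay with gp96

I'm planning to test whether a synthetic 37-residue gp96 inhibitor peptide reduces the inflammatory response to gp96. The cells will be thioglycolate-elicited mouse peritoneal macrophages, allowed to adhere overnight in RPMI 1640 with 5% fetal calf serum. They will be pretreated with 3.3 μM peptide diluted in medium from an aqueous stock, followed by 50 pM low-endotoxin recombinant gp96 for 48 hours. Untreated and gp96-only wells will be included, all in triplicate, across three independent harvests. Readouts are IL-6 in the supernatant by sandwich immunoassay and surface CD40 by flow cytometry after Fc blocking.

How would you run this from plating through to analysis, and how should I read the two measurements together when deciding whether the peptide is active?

The peptide enters at roughly 14 µg/ml, a 66,000-fold molar excess over gp96. Serum proteases and plastic will remove some, but losses would have to be extensive to exhaust that excess. They mainly qualify a negative result.

Cell death could lower IL-6, but halving it would require substantial early killing, which is unlikely for a water-soluble peptide at this concentration unless it is membrane-active. Viability staining and cell counts, including floating cells, will reveal it.

Both readouts also lie downstream of general macrophage activation, so agreement demonstrates inhibition without proving gp96 specificity. That narrower claim needs a scrambled peptide and an unrelated stimulus.

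In practice, plate equal numbers, around 400,000 per well in 48-well plates, and wash away nonadherent cells after overnight attachment. Pretreat for 30 to 60 minutes, then add gp96 without washing out the peptide. Match vehicle volumes and include peptide-only wells. At 48 hours, clarify and freeze the supernatants, then assay IL-6 within the standard range. Lift cells with cold EDTA, pool them with the floaters, Fc block, and measure median CD40 fluorescence on live, single F4/80-positive cells. Average triplicates and compare conditions within each harvest.

Provided gp96 raises both measurements, the peptide is active if both fall towards baseline with viability and recovery preserved. IL-6 reflects cumulative secretion, whereas CD40 reflects the surviving cells' final state, so the reductions need not match. A fall in only one suggests partial or readout-specific inhibition, and a fall accompanied by cell loss cannot be credited to blockade.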